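A cultured cell can hold thousands of plasmid copies without detectably expressing them. When three or more plasmids are delivered together, many cells express only some, for reasons that remain unknown. Selecting on one marker therefore includes incomplete cells and understates the output of complete ones.

Tracing in developing mouse cortex has a more selective gap. Small injections into descending pathways miss the earliest-born neurons. If all unlabelled cells are classed as projecting within the forebrain, the inferred birth order can be reversed.

These cases share a logical error: coverage is presumed without being established for each group.

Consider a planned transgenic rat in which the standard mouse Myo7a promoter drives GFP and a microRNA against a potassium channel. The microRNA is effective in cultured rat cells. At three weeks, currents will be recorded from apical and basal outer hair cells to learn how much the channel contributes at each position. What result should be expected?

This design presumes equal knockdown in two subgroups, and a subgroup that escapes will seem not to need the target. As with the plasmids, carrying DNA does not ensure expression. As with the tracer, the omissions may be systematic. Basal currents could remain normal, falsely suggesting that the channel matters only at the apex.

The grounds for that suspicion come from mice. There the promoter reproduces the canonical isoform alone, being strong in inner hair cells, weak in apical outer hair cells and effectively off in basal ones, which appear to obtain MYO7A from another start site. Choose a different driver, with Myo15 elements as one candidate. In three-week-old rats, record the GFP-positive fraction of each hair cell type in each turn, and normalise intensity to MYO6. Compare currents only once apical and basal expression are similar.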